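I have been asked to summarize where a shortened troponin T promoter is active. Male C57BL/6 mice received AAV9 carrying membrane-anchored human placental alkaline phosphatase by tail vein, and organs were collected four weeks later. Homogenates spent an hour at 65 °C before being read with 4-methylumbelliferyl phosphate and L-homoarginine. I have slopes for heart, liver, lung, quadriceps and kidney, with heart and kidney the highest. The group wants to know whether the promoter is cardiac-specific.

The second strong organ is kidney, and the reporter is a phosphatase. Mouse kidney can keep high activity of its own through both heating and L-homoarginine, so I will treat that reading as probable background. Simply ranking the organs could condemn a good promoter.

I need organs from several vehicle-injected mice run alongside ours, since buffer blanks contain no kidney enzyme. After calibrating against placental phosphatase and normalizing to protein, I will calculate treated mean minus vehicle mean for each organ, with a confidence interval. I also want fixed kidneys stained beside vehicle tissue and a known positive.

I will claim renal expression only if kidney exceeds vehicle and staining or reporter mRNA agrees. If both groups read similarly high and staining is negative, I will exclude kidney from the comparison and explain why. Without those controls, it stays unresolved.

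The evidence for this background comes from small groups of mice, so I must measure its size here. Before calling the promoter silent in liver, I will also confirm by qPCR that vector genomes arrived.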